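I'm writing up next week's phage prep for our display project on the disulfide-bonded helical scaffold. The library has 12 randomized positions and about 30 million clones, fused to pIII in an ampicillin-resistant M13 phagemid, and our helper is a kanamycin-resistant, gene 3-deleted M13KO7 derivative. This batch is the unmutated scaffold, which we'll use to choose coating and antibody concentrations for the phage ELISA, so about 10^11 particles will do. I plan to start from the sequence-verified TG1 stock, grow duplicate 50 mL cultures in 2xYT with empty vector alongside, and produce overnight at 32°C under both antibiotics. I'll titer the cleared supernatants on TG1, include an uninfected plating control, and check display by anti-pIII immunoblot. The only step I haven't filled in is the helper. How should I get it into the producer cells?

A helper lacking gene 3 can still be delivered by infection, because such stocks are normally grown in a strain that supplies pIII. The particles enter TG1 once, and their progeny depend on your phagemid for pIII. I am assuming yours is one of these packaged stocks.

Only some cells will take up the helper, and kanamycin will remove the rest. With 30 million clones, that loss could matter, particularly because cells making more fusion protein tend to resist infection and would be underrepresented. Here every cell carries the same verified scaffold, so there is no diversity to lose. A rare deletion mutant could gain an advantage, but I would not expect it to take over in one short production run from a verified stock, and your duplicate cultures and immunoblot should expose a substantial loss of fusion. For the same reason, transformation would be acceptable for this batch if you turn out to have only helper DNA.

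Yield will probably be lower than with ordinary M13KO7, and heavy display can reduce infectivity, so the TG1 titer may undercount physical particles. Still, you need only about 10^9 per mL across the two cultures, which seems attainable. Your uninfected plating control covers resistant contaminants in the titering cells. Display should be multivalent, which is appropriate for setting ELISA conditions as long as the library uses this same helper.

I would use ordinary infection, and I am fairly confident it will be enough. Grow the cells at 37°C in 2xYT with ampicillin and, assuming the usual lac promoter, 2% glucose, so that they make F pili and keep pIII repressed. At an OD600 of about 0.5, add 10 to 20 helper particles per cell and leave them for 30 minutes at 37°C without shaking, followed by 30 minutes with shaking. Pellet the cells, resuspend them in 50 mL of glucose-free 2xYT with both antibiotics, and produce overnight at 32°C as you planned.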